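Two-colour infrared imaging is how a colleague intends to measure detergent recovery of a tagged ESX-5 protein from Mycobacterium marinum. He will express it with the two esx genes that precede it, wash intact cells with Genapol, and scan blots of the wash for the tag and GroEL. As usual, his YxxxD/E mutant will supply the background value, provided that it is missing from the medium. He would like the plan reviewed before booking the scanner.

The signal in a Genapol lane comes from whatever the detergent takes off the cells, whether or not that protein could ever enter the medium. In M. marinum, a motif mutation stops the release of one ESX-5 substrate with its own esx pair yet leaves it extractable. If his protein does likewise, he will subtract real signal as background, however good the scanner is.

He should take the background from a construct lacking the upstream pair. For the known substrate, that deletion clears both medium and extract while the cells retain protein.

He should grow intact and deletion cultures together, TCA-precipitate the supernatants, and rotate the cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature. After separating cells from extract, he should blot all three fractions for the tag, GroEL for lysis, and PE_PGRS for secretion and extraction.

Since his substrate is a different one, the scan needs a dilution series of the intact sample. At matched cellular tag levels, he should look for an extract band from the intact construct alone, and on seeing that, use the deletion lane as background.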